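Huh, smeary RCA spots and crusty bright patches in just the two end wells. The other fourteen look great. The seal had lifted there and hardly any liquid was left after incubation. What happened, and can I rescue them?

Those two wells dried out when the seal lifted. Evaporation concentrates salts, protein and any fluorescent probe into bright crusts, while the retreating liquid drags the RCA products into smears. You may be able to clean them up for a qualitative look, but I wouldn't trust their counts.

To try, soak them in PBS with 0.05% Tween 20 for 15 to 30 minutes at 37 °C, wash gently three times, and restain. Your chances are best if they dried during detection, because the products had already formed. If it happened during ligation or amplification, the reaction itself was altered, and washing won't undo that. Smears that remain after the soak are there to stay, so repeat those two samples.

The other fourteen should be fine to use. Just check that the immediate neighbours kept their volume, and that you haven't lost your only blank or positive control.

Next time, dry the top of the gasket before sealing, press firmly around the ends, and incubate in a prewarmed, closed box with wet tissue. A flat weight on top helps hold the seal down. If the ends still lift, replace the gasket or fill those wells with buffer and keep your samples further in.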